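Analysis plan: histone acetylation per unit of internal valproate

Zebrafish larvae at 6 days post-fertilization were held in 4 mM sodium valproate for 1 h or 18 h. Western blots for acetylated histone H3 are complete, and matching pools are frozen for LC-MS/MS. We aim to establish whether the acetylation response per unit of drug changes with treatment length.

Each blot will be paired with the whole-body concentration measured at that time. We will not assume accumulation to a plateau, because uptake and elimination can change in these larvae even in a constant bath. The assay will be planned for roughly 100 µM at 1 h and a third of that at 18 h, with matrix standards spanning 4–400 µM in tissue. Assuming overnight equilibration with the bath could understate the response per unit of drug more than tenfold. Evidence for the decline varies between laboratories, so we will check its direction in our pools before calculating ratios.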